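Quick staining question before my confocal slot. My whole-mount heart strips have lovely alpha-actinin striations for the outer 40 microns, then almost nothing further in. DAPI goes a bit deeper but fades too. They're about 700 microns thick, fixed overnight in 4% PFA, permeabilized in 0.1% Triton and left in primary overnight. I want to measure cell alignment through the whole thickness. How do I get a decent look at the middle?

You'll need to clear or section the strips. Uncleared cardiac tissue scatters too much light for confocal imaging much beyond 50 to 100 microns, which explains the fading DAPI. Actinin disappearing sooner suggests poor antibody penetration as well.

For the coming slot, I'd section. Embed a strip in 4% agarose and cut 50 to 70 micron longitudinal vibratome sections, keeping them in order so you know their depth. Restain overnight or, if you only have hours, use fluorescent phalloidin and DAPI for an hour or two in 0.3% Triton. Phalloidin shows alignment well, although it also labels fibroblasts. Cryosections at 20 microns work too.

For a quick diagnosis, cut a stained strip with a razor and image the cut face. A bright rim around a dark actinin core points to penetration, while even staining means the problem is optical.

For intact strips next time, I'd do the following:

- Fix for 2 to 4 hours at 4°C, to limit crosslinking.
- Permeabilize and block overnight in 0.5 to 1% Triton with 5% serum.
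- Give the primary 3 to 5 days and the secondary 2 to 3 days, rocking at room temperature with 0.2% Triton and 0.02% azide. Wash for a day after each, and choose a far-red secondary.
- Dehydrate through ethanol and clear in ethyl cinnamate. If you want phalloidin or less shrinkage, use an aqueous medium such as RapiClear instead.
- Mount with a spacer and use a 10x or 20x objective with enough working distance, raising laser power with depth. Mounting between two coverslips lets you flip the sample and image just 350 microns from each side.

You don't need resolved striations to measure alignment, and OrientationJ in Fiji will give you angles at each depth. Do check the central nuclei in your first sections, though. If these are engineered strips, 700 microns is thick enough for a poorly populated core, so some of that darkness may be real.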